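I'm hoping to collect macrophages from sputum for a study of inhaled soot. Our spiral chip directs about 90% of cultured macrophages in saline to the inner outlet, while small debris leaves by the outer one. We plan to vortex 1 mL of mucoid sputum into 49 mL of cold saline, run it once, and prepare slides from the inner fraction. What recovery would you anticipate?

You are carrying a calibration from a simple liquid over to a diluted gel. Dilution can leave small pieces of gel intact, and if flow gathers them where large particles usually focus, those particles may be forced elsewhere even though the sample pours like water.

Mucus could do that to your macrophages, sending them out with the debris. Recovery would fall short of 90%, and sparse slides could be mistaken for a specimen containing few cells.

I can't give you a figure, because my suspicion comes from semen. When that is highly viscous and unwashed, a 50-fold dilution can still send most leukocyte-sized beads to the outer outlet, while the smaller sperm travel normally. Gel at the inner wall is the probable, unconfirmed cause. The first couple of passes serve largely to condition the fluid, and good separation appears only in later ones. Mucus may behave differently.

Before using study specimens, add fluorescent macrophage-sized beads to both diluted sputum and plain saline, and run them at your existing flow rate. Recirculate the outer output for four passes, saving each inner fraction separately, since that is your product. If each pass halves the volume, the dead volume must be under about 3 mL. Image the stream and count beads and macrophages at both outlets every time. Conditioning should show up as beads that initially run outward only in sputum, then move inward on later passes. In that case, pool the inner fractions containing the cells. If focusing doesn't recover, dilute further or wash the cells before loading.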